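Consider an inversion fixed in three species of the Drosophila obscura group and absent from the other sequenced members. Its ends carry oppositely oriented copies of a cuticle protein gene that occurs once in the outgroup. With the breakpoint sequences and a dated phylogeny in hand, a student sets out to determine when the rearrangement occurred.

Date the inversion from its carriers, placing it between their common ancestor and their split from the nearest noncarrier. Copy divergence can greatly overstate its age, because an inversion that separates older tandem duplicates mimics one that creates copies through staggered breaks. Neither parsimony nor a single-copy outgroup excludes this. Treat T = K/(2r), with K the corrected synonymous divergence and r about 0.011 per site per million years, as an approximate maximum, barring later gene conversion. Adopt T only if it fits the interval and shared intergenic DNA or truncated genes support simultaneous origin.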